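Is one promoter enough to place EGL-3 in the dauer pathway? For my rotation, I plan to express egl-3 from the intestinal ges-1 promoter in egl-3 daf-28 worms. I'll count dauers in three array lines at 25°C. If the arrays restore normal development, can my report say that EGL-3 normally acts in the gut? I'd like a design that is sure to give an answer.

You could say only that the transgene is sufficient. In this assay, constructs aimed at gut or neurons rescue well, and muscle constructs rescue partly, even though muscle normally lacks EGL-3 and the main substrates are neuronal. Whether that reflects secretion, processing of other insulins or leaky promoters remains open.

Findings vary between labs, and rescue confined to one cell group is common, so test your own strain. Add constructs for muscle and for the neurons making INS-4 and INS-6. Confirm each with a co-transcribed reporter, and compare two or three lines apiece with their array-negative siblings. Then, most importantly, try deleting native egl-3 from each candidate tissue in daf-28 animals, alongside single-copy rescue.

Is that sure to work? No. Tissue-specific removal is a sensible first attempt, but it is unproven in this assay, and a second source could cover for the one you delete. Reporters can also overlook faint neuronal expression.

Write "sufficient in a daf-28 background" for whatever rescues, and name a normal source only when removal supports it.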